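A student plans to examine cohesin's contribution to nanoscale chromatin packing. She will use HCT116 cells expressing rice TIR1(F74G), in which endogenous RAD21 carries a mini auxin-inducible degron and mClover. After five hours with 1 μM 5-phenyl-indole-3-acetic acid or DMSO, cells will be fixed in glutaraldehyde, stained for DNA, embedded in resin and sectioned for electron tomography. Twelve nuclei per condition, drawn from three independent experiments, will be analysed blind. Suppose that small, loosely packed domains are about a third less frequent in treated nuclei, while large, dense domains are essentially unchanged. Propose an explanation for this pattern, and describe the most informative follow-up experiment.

Could large domains persist because the imaged cells retained RAD21? That is unlikely, since this degron system typically removes most RAD21 throughout the population within about an hour, and treatment lasts five. An occasional nonresponding cell would slightly dilute the effect without selectively sparing large domains.

The pattern therefore suggests that cohesin, probably through loop extrusion, helps create or sustain small, nascent domains, whereas mature, dense domains hold together through nucleosome interactions and heterochromatin proteins.

The most informative follow-up is to wash out the ligand, track RAD21 recovery by mClover, and repeat tomography over time alongside continuously depleted cells. If cohesin seeds domains, small ones should reappear as RAD21 returns, while large ones remain stable.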